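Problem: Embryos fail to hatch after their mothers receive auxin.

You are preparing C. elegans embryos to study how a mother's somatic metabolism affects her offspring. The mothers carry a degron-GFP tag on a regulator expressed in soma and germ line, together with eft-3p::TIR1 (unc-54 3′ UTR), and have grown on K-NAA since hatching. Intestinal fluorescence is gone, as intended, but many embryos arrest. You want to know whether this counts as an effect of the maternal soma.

Possible cause: The driver may have removed the regulator from the mother's germ line. Although designed for the soma, it can strongly deplete germline protein, probably through weak TIR1 expression there. Healthy controls without auxin or TIR1 do not exclude this. The evidence rests on one target under prolonged exposure, and other labs' results are mixed, so test your own strain.

1. Image the mothers' germ cells first, since this matters most. Match the dose, duration and stage of your experiment. Select the gonad's middle plane with an independent germline marker, and average GFP over about three distal regions.

2. With identical settings, measure background in animals carrying driver and marker but no tagged target. Measure tagged animals without TIR1 as the reference. Calculate the fraction remaining as (test − background)/(reference − background).

3. Repeat for every driver, with and without auxin. Both eft-3p::TIR1 and sun-1p::TIR1 can partly degrade targets without it, making untreated siblings an unreliable reference.

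4. Deplete in the germ line alone with sun-1p::TIR1. If embryos arrest, the germline supply matters. If they hatch despite depletion at least as deep as with eft-3p, germline loss alone is insufficient.

5. Deplete in single somatic tissues, using ges-1p for intestine or lim-7p for gonadal sheath. Verify that germline protein remains, and bear in mind that these drivers may affect other somatic cells.

6. Cross-check by comparing germline-restricted with whole-animal RNAi.

Interpretation: Attribute arrest to the maternal soma when depletion there produces it while germline protein is measurably preserved. Normal hatching after verified germline depletion strengthens that conclusion. You can keep using eft-3p if you demonstrate that it spares the germ line under your conditions. Otherwise, report that depletion causes arrest and that the site of action is unresolved.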